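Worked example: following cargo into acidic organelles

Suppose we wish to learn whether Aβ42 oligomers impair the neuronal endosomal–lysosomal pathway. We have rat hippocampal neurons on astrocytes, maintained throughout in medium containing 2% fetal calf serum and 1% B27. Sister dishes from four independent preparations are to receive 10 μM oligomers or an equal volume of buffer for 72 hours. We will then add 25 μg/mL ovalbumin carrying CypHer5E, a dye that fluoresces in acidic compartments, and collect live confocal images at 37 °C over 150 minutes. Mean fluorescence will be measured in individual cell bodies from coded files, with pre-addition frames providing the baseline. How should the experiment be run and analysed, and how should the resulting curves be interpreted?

Run the experiment as a paired comparison with four biological replicates. A consistently slower, lower rise after oligomer treatment would mean impaired accumulation of cargo in acidic compartments. Overlapping curves would mean no detectable impairment under these conditions.

Image sister dishes in alternating order, keeping medium pH, temperature and acquisition settings constant and avoiding saturation. Choose intact neurons in transmitted light, so that brightness does not influence selection. Subtract each cell's baseline, then average the cells to obtain one curve per condition per preparation. Compare a prespecified summary, such as area under the curve, with a paired test, and show all four differences with a confidence interval. Cells sharing a dish are not independent replicates.

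Might the astrocytes, which also take up ovalbumin, distort the result? They would in a whole-field measurement, but a confocal section through a neuronal cell body above the glial layer excludes most of their signal, so the readout is essentially neuronal.

Control fluorescence should climb over tens of minutes as ovalbumin reaches acidic endosomes and lysosomes, and may later level off. Because the signal requires both internalisation and acidity, a lower curve could arise from reduced uptake, slower delivery or weaker acidification. Each is an impairment of the pathway, so the comparison answers the question posed. Identifying the affected step would be a subsequent experiment, using cargo that also carries a pH-insensitive label.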